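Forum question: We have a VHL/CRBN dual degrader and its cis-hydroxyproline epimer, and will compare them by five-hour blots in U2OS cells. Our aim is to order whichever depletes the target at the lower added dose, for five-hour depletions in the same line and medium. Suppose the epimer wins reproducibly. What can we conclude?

Top answer: This resembles a familiar trap, in which one of two routes is broken and the survivor hides the loss. A mutant fragment of the protein Alix, for instance, can lose one contact with its partner yet still bind through another. With dual degraders, CRBN keeps working, and the epimer can probably gain intracellular exposure, so its success can conceal a substantial VHL contribution.

That misleads only when you use the comparison to apportion credit between ligases. You are choosing a reagent for the very conditions you will test, and any exposure advantage will apply in those experiments too. Conclude that the epimer is the more potent depletion tool there, order it, and take your working dose from its curve.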